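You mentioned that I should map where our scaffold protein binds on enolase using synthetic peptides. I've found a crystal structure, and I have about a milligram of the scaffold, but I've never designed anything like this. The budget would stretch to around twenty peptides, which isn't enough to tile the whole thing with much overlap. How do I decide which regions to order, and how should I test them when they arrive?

I'd spend the budget on about fourteen candidate peptides and hold back six for controls and follow-up. Make them 15 to 20 residues long, following whole helices, loops or hairpins in the structure.

Start with any crosslinking, mutation or isoform data, then run an AlphaFold prediction of the complex, treating it as a hint. Favour exposed, conserved segments, and overlap peptides only in your strongest regions. Inspect the biological dimer in PISA or PyMOL, and check that the structure matches your isoform. Skip the buried core, but include two or three segments from the dimer interface, since a partner can bind a site exposed only on the free subunit.

Order 1 to 2 mg each at 90% purity or better, with an N-terminal biotin, a flexible spacer and an amidated C terminus. Keep the free acid for the peptide representing enolase's actual C terminus. Shift the boundaries to avoid very hydrophobic stretches, and ask the supplier for solubility advice.

To conserve scaffold, screen on streptavidin plates. Load peptides at about 1 µM, block, and add scaffold at 0.1 and 1 µM in buffer with BSA and 0.05% Tween 20. Wash quickly and detect with an antibody. Duplicate 50 µL wells will use roughly 100 µg of a 50 kDa protein. Include biotin-only wells, wells without scaffold, and enolase in a form you know binds. BLI or SPR is better if available, since weak interactions can disappear during washing.

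If the scaffold pulls enolase from lysate but won't bind the purified dimer, it may need the monomer. Couple enolase sparsely to an SPR chip, dissociate it with a brief pulse of 10 mM glycine at pH 2 to 3, check that the immobilised signal halves, and inject scaffold again. Include an unrelated analyte, since acid can make proteins sticky.

Use the remaining orders for scrambled, shortened and alanine-substituted versions of your best hit. Check whether it competes with enolase for the scaffold at roughly 1 to 100 µM, blocking spare streptavidin with biotin first. Then confirm by mutating that patch in full-length enolase and checking that it remains active.

If everything is negative, the site may be assembled from distant parts of the sequence. Move to hydrogen-deuterium exchange or crosslinking mass spectrometry before buying more peptides.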